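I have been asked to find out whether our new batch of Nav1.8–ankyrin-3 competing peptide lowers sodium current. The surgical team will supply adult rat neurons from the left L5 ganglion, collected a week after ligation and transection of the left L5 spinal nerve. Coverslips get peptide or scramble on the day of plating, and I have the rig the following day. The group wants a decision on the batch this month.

Most people would simply treat the cells, patch them, and compare peptide with scramble. Is there any reason not to?

That approach fails in resting neurons from uninjured animals. Displacing ankyrin-3 does little there, probably because its role is to retain extra channels delivered during sensitization. Such cultures need 8-Br-cAMP just before recording. My cells, however, come from the ganglion whose nerve was cut. Injury already supplies the responsive state, so I will run the ordinary comparison without stimulation.

1. I will establish a nontoxic concentration, then give peptide or scramble to sister coverslips for 24 hours.
2. I will alternate treatments on each recording day, selecting neurons under 30 µm and using sodium-isolating solutions with 500 nM tetrodotoxin.
3. I will hold at −70 mV and apply 100 ms steps from −60 to +60 mV in 10 mV increments. Adult neurons can give larger voltage errors, so I will compensate series resistance by 60–80% and discard poorly clamped cells.
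4. I will calculate Gmax = Imax/(Vtest − Vrev) from peak current density, the voltage at that peak, and the sodium reversal potential of my solutions.
5. I will estimate cells per group as 16 × (SD/difference)². Published evidence is sparse, so the SD will come from my own first recordings.
6. I will accept the batch if the confidence interval, adjusted for culture, shows a reduction against scramble. I will reject it if sound recordings exclude a minimum effect chosen beforehand, and repeat if neither applies.

I will not pool in cells from the right side to boost my numbers, since those uninjured neurons should not respond. The left L5 cultures can go directly from the incubator to the rig.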